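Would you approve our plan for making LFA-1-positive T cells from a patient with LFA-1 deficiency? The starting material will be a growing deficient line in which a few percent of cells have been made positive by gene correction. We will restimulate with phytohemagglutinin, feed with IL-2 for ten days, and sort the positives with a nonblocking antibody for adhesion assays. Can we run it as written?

People often worry that the sorting antibody will inhibit adhesion, but yours is nonblocking.

You are relying on a small subpopulation to keep up during bulk growth, which fails if it has less capacity to divide than its neighbours. Natural revertants in this disease are such a case. They are memory cells, possibly terminally differentiated after long expansion in the patient, and can stay undivided while deficient cells fill the flask. They have to be studied uncultured.

Your positives have a different history. They will be made in the dish from the very cells that are already proliferating, so they share the age and growth history of the rest of the line. Correcting a deficient line is the appropriate route to expandable, patient-matched positive cells, and it can restore adhesion as well as expression. Go ahead with the expansion and sort as written.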